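Counting near-attack conformations (NACs) in molecular dynamics is a common way to screen enzyme variants for enantioselectivity. It fails for limonene epoxide hydrolase variants acting on cis-stilbene oxide, which carries a phenyl ring on each reacting carbon. Expect the wrong major enantiomer about half the time, so a NAC filter discards variants you want, including those that reverse the parent's preference. More starting structures and longer runs do not rescue the prediction.

The cause is unsettled. Ring clashes and orbital alignment may decide selectivity only at the transition state, which ground-state simulations never reach. Alternatively, the force field may misplace the aromatic substrate.

Counting is reported to work for small aliphatic epoxides in the same enzyme. Whether the failure extends to other bulky or conjugated substrates, other enzymes, or force fields besides Yamber3 isn't established. Treat bulky or conjugating groups on the reacting atoms as a warning, and check in any system.

**Validate before filtering.** Run your NAC protocol on variants with measured enantiomeric excess (ee) for your own substrate, including both preferences. It should recover both and beat always guessing the commoner one. Overall accuracy alone misleads when most variants share a preference.

**If counting fails, compare transition states.** For this enzyme and substrate, a density functional theory (DFT) cluster model gives the right major enantiomer where counting gets it wrong. The evidence is thin and covers only highly selective enzymes, so test it on your known variants too. Its cost limits it to a short list. A workable recipe is:

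1. Cut an active-site cluster including the substrate, attacking water, catalytic residues and pocket lining. Sizes of 319–354 atoms work. Assign protonation, cap cut bonds and fix boundary atoms.
2. Optimize both competing transition states with B3LYP-D3(BJ)/6-31G(d,p).
3. At that level, calculate zero-point energies and SMD solvation with dielectric constant 4. Add both corrections to 6-311+G(2d,2p) single-point energies.
4. Predict the major enantiomer from the lower-energy transition state.

Use only the sign of the energy gap. Expect its size to be off by about 5 kJ/mol, sometimes more, so ranking by it risks putting your best variant last. For weakly selective variants, don't count on even the sign.

Screen with NAC counts only if they pass validation on your substrate. Otherwise, reject no variant on them: measure ee, or use validated DFT to predict the direction for a few candidates and then measure how selective they are.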